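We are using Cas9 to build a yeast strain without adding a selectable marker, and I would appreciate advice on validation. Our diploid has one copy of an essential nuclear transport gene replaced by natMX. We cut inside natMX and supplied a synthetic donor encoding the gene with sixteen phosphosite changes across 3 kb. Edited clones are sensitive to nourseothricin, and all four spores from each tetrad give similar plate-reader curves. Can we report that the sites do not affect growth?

Most people would first run PCR across the repaired locus and accept a full-length product along with loss of resistance. Here that cannot establish the genotype. The uncut homolog is a repair template too, so the locus could contain the donor, a patchwork of donor and wild type, or entirely wild-type sequence. Each would give the same band, and lost mutations would make normal curves more likely.

Sequence the whole gene in all four spores of tetrads from several independently edited clones. Look for two wild-type spores and two with all sixteen changes, then assign the curves to those genotypes. I cannot predict the fraction of complete edits, so let these reads tell you. Any position that came back wild type remains untested.

If complete edits keep eluding you, clone the mutant with its native promoter into a centromeric vector and transform the unedited diploid. Sporulate, keep nourseothricin-resistant haploids that carry the plasmid, and confirm the allele again. Run their curves beside deletion haploids carrying the normal gene in that vector.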